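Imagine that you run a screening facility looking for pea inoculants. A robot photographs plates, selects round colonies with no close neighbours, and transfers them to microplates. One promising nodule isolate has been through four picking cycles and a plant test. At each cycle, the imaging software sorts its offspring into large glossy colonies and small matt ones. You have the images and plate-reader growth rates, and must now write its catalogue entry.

What has the robot actually verified? It knows that a colony was round and stood alone. It never saw whether one cell started it. Two bacteria stuck together can make a perfectly round colony, and they can occupy one nodule even if only one of them nodulates. So four cycles and a plant test do not justify an entry saying "one strain, two forms".

Start by fingerprinting three or more independent cultures with BOX-PCR. Substantial disagreement points towards a mixture, though a lone shifting band is a poor clue.

Now comes the part I most want you to remember. Take one colony off the robot, put it in buffer with sodium deoxycholate, and vortex at full power for five whole minutes. You are trying to pull apart what picking keeps moving together. I cannot give you a validated concentration, so set up a dilute series and a tube without detergent. Choose conditions that leave both types alive. Otherwise you could kill one and congratulate yourself on purifying the other.

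Dilute, plate and wait at least a week, since an early scan can miss slow growers. Pick several of each class, and ask whether every line now keeps one appearance and one fingerprint.

Then inoculate peas with each line singly, leaving some plants uninoculated. Pure nodulators should give back their own type only. Keep the others as potential companions. Identify the lines using 16S plus housekeeping genes or MALDI-TOF, compare fingerprints even when species names agree, and test unexpected nodulators for nodC and nifH.

True-breeding, genetically distinct lines get separate entries and new growth measurements. Genetically matched types that reappear after thorough dispersal support dimorphism. The evidence is too sparse to say which outcome is commoner, so until you have checked, enter two colony types with purity unresolved.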